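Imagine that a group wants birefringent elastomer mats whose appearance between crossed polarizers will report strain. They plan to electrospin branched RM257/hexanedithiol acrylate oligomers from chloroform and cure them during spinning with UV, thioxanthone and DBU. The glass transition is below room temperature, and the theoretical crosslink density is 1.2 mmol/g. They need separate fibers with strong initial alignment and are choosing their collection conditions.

**What would most people try first, and how does it fall short?** Most would leave the drum unheated, hoping to stop soft fibers from fusing and losing orientation. With these ingredients, that gives worse mats. Warming the collector by infrared improves fiber definition as well as the mesogen alignment that the sensor needs.

**Which conditions should the group start with?** They should use a 250 W infrared lamp to keep the drum surface at approximately 50 °C, while curing at 365 nm and 0.4 W/cm². Thioxanthone should be 8–16% and DBU 12–20% of the oligomer mass. Their crosslink density already lies within the suggested 0.9–1.4 mmol/g.

**How do they decide what to use for the sensors?** They should make two mats from one solution, with infrared heating as the only difference, and wash each in dichloromethane. Polarized microscopy shows alignment, but an aligned mat can still be fused, so they also need electron microscopy. If both mats are poor, they should adjust initiator, UV and crosslink density. If heating is worse, they should lower the temperature, and otherwise make their sensors at 50 °C.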